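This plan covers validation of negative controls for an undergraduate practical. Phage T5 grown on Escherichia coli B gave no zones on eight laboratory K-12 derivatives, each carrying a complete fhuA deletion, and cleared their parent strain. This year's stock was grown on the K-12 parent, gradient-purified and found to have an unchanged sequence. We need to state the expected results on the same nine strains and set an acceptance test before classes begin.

The fhuA deletions remove the receptor that T5 needs to infect. A new propagation host can shift spot ranges severalfold where phage enters cells and meets internal defences such as restriction, but it cannot supply a missing receptor. We therefore predict eight negatives and clearing of the parent, as before.

We will spot the new stock at last year's titre in triplicate, alongside buffer, and accept it if that pattern holds. No comparison of production hosts is needed. Any unexpected zone will prompt checks of strain identity and stock contamination.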